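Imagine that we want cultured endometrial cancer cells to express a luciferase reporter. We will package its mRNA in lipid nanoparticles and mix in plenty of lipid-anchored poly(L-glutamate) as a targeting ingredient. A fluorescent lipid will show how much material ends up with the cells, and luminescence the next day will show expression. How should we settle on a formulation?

Begin by asking whether that ingredient helps when attached that way. On anionic liposomes, a dense poly(L-glutamate) graft reduces association with one ovarian cancer line about tenfold. Lay the same polymer over poly(L-arginine), and association climbs to about ten times that of bare liposomes. Yet anchor hyaluronan to a lipid, and uptake rises in CD44-rich liver cancer cells. You have to evaluate polymer and attachment together.

Our particles and cells are different, so those numbers only give us a reason to look. Make bare, grafted and layered versions, using an anionic core for layering. Apply each at 1 µg/mL lipid for four hours, wash, and read fluorescence. Subtract background using untreated cells and particle-treated empty wells, then adjust for brightness. If a coating falls far below bare, see whether 3, 10 and 20 times the dose helps.

Read luciferase in parallel wells, too, because layered particles tend to stay at the surface, and mRNA must get inside. We will use bare particles unless a coating improves expression in healthy cells.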